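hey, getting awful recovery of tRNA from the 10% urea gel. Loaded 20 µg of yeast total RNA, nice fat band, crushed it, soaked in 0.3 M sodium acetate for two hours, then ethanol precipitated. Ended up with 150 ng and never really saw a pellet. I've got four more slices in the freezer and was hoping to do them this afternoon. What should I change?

Most likely the soak was too short and the precipitation lacked carrier. You probably loaded 2 to 3 µg of tRNA, and recovering half is realistic.

1. Crush finely in 400 µL of 0.3 M sodium acetate (pH 5.2) with 1 mM EDTA.
2. Freeze on dry ice, thaw, and rotate overnight at room temperature.
3. Spin through a filter, then add 20 µg GlycoBlue and three volumes of ethanol.
4. Chill at −80 °C for 30 minutes, spin cold at full speed for 30 minutes, and rinse gently with 80% ethanol.

To finish today, try one slice shaken at 37 °C for three hours, leaving the others overnight. Keep the gel and supernatants until you've quantified, so you can elute or precipitate again.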